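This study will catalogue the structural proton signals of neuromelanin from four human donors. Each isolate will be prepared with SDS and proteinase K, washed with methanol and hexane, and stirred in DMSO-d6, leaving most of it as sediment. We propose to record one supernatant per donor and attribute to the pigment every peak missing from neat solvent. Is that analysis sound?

The attribution rule must change. Despite washing, a first neuromelanin extract can be dominated by minor soluble compounds, which neat solvent will not show. Each donor's pellet will therefore be extracted three times with fresh DMSO-d6, and the separate extracts recorded with identical settings. Integrals will be compared with the persistent dolichol signal at 5.1 ppm. Declining peaks will be called separable without being presumed foreign, and lasting peaks will not be presumed covalently bound. Wherever peaks decline against that reference, we will assign from the later extracts.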